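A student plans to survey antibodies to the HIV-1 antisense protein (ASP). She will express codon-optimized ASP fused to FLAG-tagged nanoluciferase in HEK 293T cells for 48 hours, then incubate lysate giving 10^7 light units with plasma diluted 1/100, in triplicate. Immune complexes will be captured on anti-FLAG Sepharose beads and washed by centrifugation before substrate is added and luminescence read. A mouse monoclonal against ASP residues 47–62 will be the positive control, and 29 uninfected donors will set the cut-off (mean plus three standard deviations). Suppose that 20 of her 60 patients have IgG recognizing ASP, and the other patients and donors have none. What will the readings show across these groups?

Let's follow what holds the luciferase on the beads. For light to report antibody, the fusion protein must be retained only when an antibody has bound it. Here the fusion itself carries FLAG, so anti-FLAG beads capture it directly, whether or not any patient IgG is attached.

Could nanoluciferase also stick to the Sepharose or cross-react with the monoclonal? We would expect such background to be roughly a percent of input or less, which is negligible beside direct FLAG capture. Could patient antibodies mask the tag? That might trim some readings, but it would depend on epitope position and would never give the intended increase.

So we will see high, similar luminescence in the 20 antibody-positive patients, the other 40 patients, the 29 donors and the monoclonal control, probably a substantial fraction of the 10^7 units added. The donor cut-off will sit above that shared signal, and essentially every patient will score negative, apart from chance outliers. The bright positive control will be falsely reassuring, since a well without plasma will be just as bright.

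We should capture with protein A/G beads instead, checking that they bind the mouse monoclonal and including a nanoluciferase-only control. The 20 patients should then stand out above a low donor background.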